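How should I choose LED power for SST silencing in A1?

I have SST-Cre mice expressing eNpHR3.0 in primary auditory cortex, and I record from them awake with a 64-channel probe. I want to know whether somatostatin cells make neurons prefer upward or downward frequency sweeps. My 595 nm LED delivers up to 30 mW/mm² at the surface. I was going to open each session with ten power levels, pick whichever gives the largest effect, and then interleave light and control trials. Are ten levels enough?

**Best answer**

Climb from dim light and stop at the first level that clearly raises spontaneous firing. Leave the higher levels untested.

Awake cortex needs inhibition to stabilize recurrent excitation. Removing too much can abolish sound responses and leave activity irreversibly bursty, even during calibration. Somatostatin cells appear to sharpen direction selectivity by restraining recurrent activity, so once that is disrupted, suppressing them may do little. Interleaving won't expose this false null, because your control trials share the altered state.

1. Before any light, record spontaneous activity and reference sweep responses. Firing should be sustained. If it is sparse and bursty already, consider bleeding, drilling heat, or repeated penetrations.
2. Titrate each mouse with brief pulses in silence. Around 1–3 mW/mm² is often enough for your opsin, but judge by firing, since brightness does not equal silencing strength.
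3. Calculate 100 × (on − off)/off for spontaneous population firing. Accept roughly 25–100% and hold that intensity throughout.
4. Interleave trials, including sweeps of about 5–40 octaves/s. Illuminate from 500 ms before each sound until 300 ms after it ends.
5. Subtract each condition's own baseline, taken over the 200 ms before the sound, and set negative responses to zero. Compare |U − D|/(U + D), where U and D are the upward and downward responses.
6. Compare light-off rates, burstiness, and evoked responses before calibration, after it, and at the end.

Expect a partial loss of selectivity, mostly through larger responses to the non-preferred direction. If light-off activity shifted persistently, treat a null as unresolved and repeat gently in unexposed mice. Even in stable cortex, a null under partial suppression doesn't exclude a role.

The lasting change is an unquantified observation with no known threshold, its masking of tuning effects is inferred, and labs differ in what they see with bright light. Step 6 tells you how your own preparation fared.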